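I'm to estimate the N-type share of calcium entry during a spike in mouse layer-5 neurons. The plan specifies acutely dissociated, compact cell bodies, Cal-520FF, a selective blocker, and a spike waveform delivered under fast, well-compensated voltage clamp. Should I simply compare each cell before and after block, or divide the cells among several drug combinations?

This is attribution by subtraction, which goes astray if the drug also shifts something else feeding the signal. In these neurons' proximal dendrites, that can be the spike. ML218 plus NNC 55-0396 can shrink it, while N-type block can widen it through lost BK potassium current and raise calcium. Labs differ, so with freely firing cells I'd check local voltage and retest after blocking BK.

But that distortion needs a waveform that is free to change. Mine is imposed by the amplifier, with no long dendrites to escape control. Whatever BK does, the remaining calcium channels see the same voltage.

I'll take the simple comparison and report 1 − drug/control as the approximate N-type share for this waveform in these cell bodies.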